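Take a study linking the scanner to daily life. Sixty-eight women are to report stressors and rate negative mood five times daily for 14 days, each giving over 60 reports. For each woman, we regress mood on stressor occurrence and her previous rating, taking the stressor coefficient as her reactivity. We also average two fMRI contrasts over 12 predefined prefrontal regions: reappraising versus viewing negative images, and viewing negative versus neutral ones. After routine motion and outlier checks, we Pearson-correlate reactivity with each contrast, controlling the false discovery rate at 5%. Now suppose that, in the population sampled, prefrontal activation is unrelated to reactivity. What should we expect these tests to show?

Let's start with what goes into each correlation. We have 68 independent women, each contributing one reactivity estimate and one activation value. We can write her estimate as her true reactivity plus some error, and ask whether that error could create an association.

We might worry that reducing the diaries to slopes ignores their nesting and unequal precision. Nesting would mislead us if we treated some 4,000 reports as independent, but our test has 66 degrees of freedom, which correctly counts women. Precision will certainly vary, since a woman with five stressors gives a noisier slope than one with twenty. But if that error is unrelated to activation, it only adds scatter, which the Pearson test already takes into account. To inflate false positives appreciably, we would need the noisiest slopes to coincide systematically with extreme activation values, or a few points to dominate. Separate measurement methods and the outlier checks make both unlikely. A multilevel model could improve power for a real association, but here we have none to detect.

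We might also wonder about including the previous rating, since lagged regressions are biased in short series. With over 60 reports, the bias in the lag coefficient is roughly a few hundredths, and only part of that reaches the stressor coefficient. It would also have to track prefrontal activation to matter, and we have no reason to expect that.

So we should expect both correlations to be small and nonsignificant. Their standard error is about 0.12, so each will fall between roughly −0.24 and +0.24 in 95% of such studies. Because both null hypotheses are true, controlling the false discovery rate also holds the chance of any false finding to about 5%. Roughly 19 times in 20, we will correctly report no significant association.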